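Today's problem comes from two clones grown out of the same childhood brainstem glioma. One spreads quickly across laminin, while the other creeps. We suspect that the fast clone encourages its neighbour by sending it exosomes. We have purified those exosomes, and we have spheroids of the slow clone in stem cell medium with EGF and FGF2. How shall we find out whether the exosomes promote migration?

The area a spheroid covers reflects every signal it receives, including its own exosomes and the growth factors you supplied. If these already saturate the response, active donor exosomes will look inert. So make room for an effect in your very first experiment, by lowering the recipient's supply and then replacing it.

Titrate GW4869, an inhibitor of exosome biogenesis, around 10–20 µM. You need fewer vesicles released per cell, with viability preserved throughout the assay. Then set up four groups with equal DMSO: vehicle with liposomes, vehicle with donor exosomes, inhibitor with liposomes, and inhibitor with donor exosomes. Give 10 µg/mL of exosomal protein at plating and every 48 hours, keeping the drug present. Image daily for up to a week, dividing each area by its starting value.

Look first at the two inhibited groups. If exosomes restore movement there but do nothing in vehicle, they support migration when the cells' own supply is low. You haven't shown that they accelerate untreated cells. Remember, too, that the evidence for this design is narrow, and saturation remains an unproven explanation.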